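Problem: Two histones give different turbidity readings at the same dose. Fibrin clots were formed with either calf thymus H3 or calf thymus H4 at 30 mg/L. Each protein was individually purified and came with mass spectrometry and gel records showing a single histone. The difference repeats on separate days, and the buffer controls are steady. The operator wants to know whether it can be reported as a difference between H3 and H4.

Yes, report it as a difference at equal mass concentration. Attribution becomes unsafe when the supposed H3 is the arginine-rich thymus fraction, type VIII-S, in which H4 and H2 variants are expected to outweigh H3. These reagents are verified single histones, so that concern does not apply and no further composition work is needed. Divide mg/L by molecular mass as usual: 30 ÷ 15.3 gives about 2.0 µM H3, and 30 ÷ 11.3 gives about 2.7 µM H4. To compare their effects per molecule, repeat the assay at matched molarities.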